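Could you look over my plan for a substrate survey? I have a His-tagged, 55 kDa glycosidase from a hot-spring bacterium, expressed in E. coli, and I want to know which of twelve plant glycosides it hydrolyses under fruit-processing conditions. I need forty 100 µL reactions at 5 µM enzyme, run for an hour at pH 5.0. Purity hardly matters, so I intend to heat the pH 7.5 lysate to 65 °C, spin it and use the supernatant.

I would replace the heating with a quick, unheated nickel or cobalt purification. Protein that stays dissolved through heating at neutral pH can still largely precipitate in acid, and glycosides your enzyme accepts would then score as negatives.

You need 5 µM × 4 mL × 55 kDa / 1000 = 1.1 mg, plus some for checks. Lyse at pH 8.0, clarify, bind to a little resin and wash with neutral buffer. Elute in a small volume at pH 7.4 with about 240 mM imidazole, then desalt into dilute neutral buffer so that imidazole cannot disturb detection. Acidify only as you assemble each reaction, and measure the final pH.

Before the survey, hold an aliquot at 5 µM, pH 5.0 and your assay temperature for an hour. Centrifuge it, compare supernatant and pellet by SDS-PAGE, and confirm hydrolysis of a known substrate.

The evidence against heating is thin and concerns a different enzyme. If you prefer your shortcut, try it on a small portion and keep it only if it passes this same check.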